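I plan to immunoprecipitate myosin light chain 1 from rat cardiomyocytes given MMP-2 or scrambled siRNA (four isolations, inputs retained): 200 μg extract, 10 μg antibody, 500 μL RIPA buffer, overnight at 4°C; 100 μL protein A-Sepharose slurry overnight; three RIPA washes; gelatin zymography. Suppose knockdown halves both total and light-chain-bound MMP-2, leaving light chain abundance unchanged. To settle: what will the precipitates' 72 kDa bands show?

If I follow one MMP-2 molecule bound to light chain 1, it is first diluted into detergent, then spends two nights in the cold and passes through three washes. It could let go at any point, and RIPA is hard on weak contacts, so I could lose much of the complex. But to erase a twofold difference, the scrambled sample would have to retain half the fraction that the knockdown sample does. With the same proteins in the same buffer, I expect similar fractional losses. Zymography detects very little enzyme, so faint bands seem likelier than blank lanes, although recovery is my main uncertainty.

Could the enzyme cut its partner and leave while it waits? That would be a concern for active enzyme in warm buffer. The 72 kDa form, however, is mostly latent, and at 4°C turnover should be slow. It still shows on the gel because SDS and refolding expose its activity, so the band reports how much enzyme was recovered, without telling me how active it was in the cell.

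A free molecule also has many hours to find a new partner or stick to a generous volume of beads. That could contribute appreciably, but such binding should scale with the available MMP-2, which is also halved. It therefore has little effect on the expected ratio, though I need a nonimmune IgG precipitate before calling the band specific.

I expect a 72 kDa clearing in both precipitates, with the knockdown band roughly half as strong as the scrambled one, provided digestion stays in the linear range and light chain recovery is equal. Dividing each band by its input MMP-2 should give about the same value in both arms. That would fit less enzyme being available to associate with the light chain, with no evidence of altered affinity.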